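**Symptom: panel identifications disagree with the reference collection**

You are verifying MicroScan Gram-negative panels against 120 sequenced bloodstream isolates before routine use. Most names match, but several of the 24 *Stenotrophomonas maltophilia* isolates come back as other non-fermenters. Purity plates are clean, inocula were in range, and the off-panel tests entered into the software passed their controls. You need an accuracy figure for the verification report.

A figure calculated now could blame the panel for errors made by the oxidase test. *S. maltophilia* can read positive with one product and negative with another, and that entry alone can change the name. Accuracy lost equals the species' share multiplied by its oxidase-driven error rate. Your share is one fifth, so errors in a quarter would cost five percentage points.

**Remedy**

1. Before repeating panels, obtain a different manufacturer's oxidase product. Reusing yours cannot expose its bias.
2. Try both on standard controls and ideally ten or more independent, confirmed *S. maltophilia* isolates, using shared overnight blood agar cultures and the specified reading times.
3. Let the product that reads this species as negative, yet detects positive controls, govern disagreements.
4. Retest every positive, blind to its reference name. Keep those that both products confirm.
5. Recalculate with the original wells. The correct species at 85% probability or higher implicates oxidase.
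6. Report products, lots and both accuracy figures, separating oxidase errors from panel errors.

The evidence is sparse, so measure the disagreement locally.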